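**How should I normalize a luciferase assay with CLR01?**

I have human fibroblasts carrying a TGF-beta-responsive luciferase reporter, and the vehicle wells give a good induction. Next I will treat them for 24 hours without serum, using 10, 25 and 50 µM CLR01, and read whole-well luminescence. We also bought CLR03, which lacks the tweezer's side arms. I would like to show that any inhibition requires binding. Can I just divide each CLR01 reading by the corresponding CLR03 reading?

**Best answer**

Find out how much CLR03 your cells tolerate before you divide anything by it. The inactive analogue can be the more toxic of the pair. With a day's serum-free exposure, expect foreskin fibroblast viability to hold steady through 50 µM CLR01 but to slip somewhere above 16.7 µM CLR03.

Fewer healthy cells give less light, which shrinks your denominator. Your quotient will be roughly r/v, where r is the fraction of vehicle luminescence remaining with CLR01 and v is the fraction of cells remaining with CLR03. If both happened to be 0.7, a real 30% inhibition would vanish completely.

Here is how I would proceed.

1. Run a dilution series of each compound on the reporter line, copying the assay's density, medium and timing. Place several points between 15 and 50 µM. Pair MTT with a nuclear count to distinguish reduced metabolism from cell loss.
2. Choose a pass mark beforehand, such as 90% of vehicle viability, and record the highest acceptable dose separately for each compound.
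3. Make your specificity comparisons at identical concentrations that pass for both. Adding 5 and 15 µM pairs would help, since you may otherwise have only one usable pair.
4. Above the CLR03 limit, express CLR01 relative to vehicle and show viability beside it. A lower CLR03 dose is no substitute for a matched one, so inhibition seen only there cannot yet be attributed to the cavity.
5. On every plate, check that CLR03 gives vehicle-like light output and cell numbers. Reduce its dose if both sag. Per-cell normalization cannot undo altered transcription in stressed cells.

Resist adding serum to cushion the cells, as 20% fetal calf serum abolishes CLR01's antiviral activity and might mask your effect too.

Support for the 16.7 µM figure is limited, and the mechanism is unknown. Trust your own titration, and redo it when cells, medium, timing or batch change. If CLR03 passes throughout, match every dose.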